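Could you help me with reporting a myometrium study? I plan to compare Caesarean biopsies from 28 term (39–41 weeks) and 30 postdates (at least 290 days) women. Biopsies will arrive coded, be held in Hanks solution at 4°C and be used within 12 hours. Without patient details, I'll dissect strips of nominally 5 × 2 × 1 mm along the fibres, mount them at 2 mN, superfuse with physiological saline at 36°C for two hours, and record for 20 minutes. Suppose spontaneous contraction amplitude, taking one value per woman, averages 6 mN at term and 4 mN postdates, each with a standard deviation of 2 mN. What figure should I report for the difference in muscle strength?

Treating strip force as a measure of strength works best in uniform muscle with parallel fibres, where equal dimensions mean equal amounts of contractile tissue. Myometrium has interwoven bundles and connective tissue, so hand-cut strips vary in effective cross-section. To explain this result, however, postdates strips would need about a third less aligned muscle on average. Coded dissection along the fibres makes a systematic cutting difference that large unlikely, and random variation is already included in the standard deviations. Both groups also supply the same tissue only a week or two apart in gestation, so a large difference in composition is improbable.

The method also relies on comparable activation. Unlike electrically tetanised skeletal muscle, myometrium sets its own activation, so amplitude reflects excitability and cell coupling as well as contractile capacity. This affects the name given to the result, but leaves the comparison valid. Cold storage within 12 hours and two hours of equilibration are suitable for this tissue and apply to both groups.

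The difference is 6 − 4 = 2 mN. Its standard error is 2 × √(1/28 + 1/30), or 0.53 mN, with 56 degrees of freedom.

The figure to report is a spontaneous contraction amplitude 2.0 mN lower in postdates strips (95% confidence interval about 0.9 to 3.1 mN, p < 0.001), a reduction of about 33%. The nominal strip dimensions should accompany it, and it should be described as spontaneous contractile force, since maximal strength was not measured.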